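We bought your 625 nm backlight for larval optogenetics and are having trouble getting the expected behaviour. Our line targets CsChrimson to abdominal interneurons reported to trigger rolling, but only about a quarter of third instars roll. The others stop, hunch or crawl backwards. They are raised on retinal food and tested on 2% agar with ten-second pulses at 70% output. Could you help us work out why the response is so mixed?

The likeliest cause is that activation is near the rolling threshold, since weaker drive to nociceptive circuits often gives stopping, hunching or backing up. Measure irradiance at the agar surface, because 70% output may be well below the published intensity. Then compare 40, 70 and 100% with about 20 fresh larvae each, scoring the first five seconds. If rolling rises with power, use thinner agar and bring the plate closer.

Next, check the preparation. Use fresh food with 0.5 to 1 mM all-trans retinal, rear in darkness, and choose feeding third instars of matched age. Rinse them and leave a thin film of water on the agar, which makes rolling much easier. Set up in dim light and film under infrared.

If rolling plateaus at a low rate, the driver may be weak or may include neurons that trigger competing behaviours. Compare expression of the CsChrimson tag in rollers and non-rollers, which will also reveal larvae missing a transgene from a balanced stock. Try two copies for weak expression, or a sparser driver for broad expression.

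Include no-retinal controls, since light alone can cause stopping and hunching, and a positive control such as the Goro driver R69F06. If those positive controls roll reliably, the backlight is doing its job and your line is the place to look.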